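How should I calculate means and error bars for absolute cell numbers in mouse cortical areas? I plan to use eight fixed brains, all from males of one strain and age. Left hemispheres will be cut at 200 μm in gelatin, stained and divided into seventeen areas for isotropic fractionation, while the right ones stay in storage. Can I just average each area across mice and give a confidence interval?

Best answer: The usual objection is that you might be pooling biologically different groups, but your mice match in sex, strain and age.

What concerns me is that every value passes through extensive subdivision before it is measured. Minute losses over many manipulations can push all the observations downward together, and a confidence interval takes no account of a shared bias.

You could thus publish narrow intervals that miss the true numbers. Cortical counts summed after sectioning and microdissection can fall 25-30% below intact counts despite apparently complete collection, probably because a little is lost from each fragment.

Take the right hemispheres out of storage and count each cortex whole, with the same boundaries and white matter rule as on the left. Calculate F = intact total / regional sum for every mouse, expecting around 1.4. Multiply each mouse's areas by its own F, and only then calculate means and intervals. Tabulate raw counts and factors as well. The corrected sums will match the intact totals automatically, so for validation, compare your intact totals with independent counts that define cortex the same way.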